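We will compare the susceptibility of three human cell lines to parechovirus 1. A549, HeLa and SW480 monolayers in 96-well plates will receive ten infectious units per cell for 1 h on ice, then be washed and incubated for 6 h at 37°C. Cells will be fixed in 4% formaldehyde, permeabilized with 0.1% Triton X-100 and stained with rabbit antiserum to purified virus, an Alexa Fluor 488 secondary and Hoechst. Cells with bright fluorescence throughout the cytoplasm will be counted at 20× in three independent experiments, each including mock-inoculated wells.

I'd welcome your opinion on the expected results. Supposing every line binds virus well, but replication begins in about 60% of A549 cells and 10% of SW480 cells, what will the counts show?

Suppose we got the wrong answer despite clean mock wells. What could they have missed? They never receive virus, so they cannot show whether the antiserum is detecting leftover inoculum. Since every line binds well, that could make them all look susceptible.

Let's size that up. Ten infectious units might mean roughly hundreds to thousands of particles per cell, and only some remain after washing. These should give faint surface or endosomal dots. A replicating cell makes orders of magnitude more capsid protein, spread through its cytoplasm. Input would have to mimic that bright, filled pattern to be counted, which is unlikely. A well fixed straight after binding would confirm the difference.

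We could also be misled by timing. Six hours is about one replication cycle, enough for substantial capsid synthesis but too short for secondary infections to become bright. Slow starters may trim the counts, but they are unlikely to erase a sixfold difference.

We should therefore see about 60% of A549 cells and 10% of SW480 cells scored positive, perhaps slightly fewer, with mocks near zero. Given good binding, that points to a restriction after attachment in SW480. The HeLa count can't be predicted from binding alone.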